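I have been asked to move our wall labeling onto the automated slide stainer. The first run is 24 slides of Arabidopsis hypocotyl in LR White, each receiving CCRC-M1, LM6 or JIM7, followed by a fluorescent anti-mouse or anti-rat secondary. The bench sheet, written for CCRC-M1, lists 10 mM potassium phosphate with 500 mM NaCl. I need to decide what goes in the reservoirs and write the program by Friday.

My first instinct is to fill one wash reservoir and approve the program once CCRC-M1 looks bright. But that would tell me nothing about LM6 or JIM7. LM and JIM antibodies can bind erratically in 500 mM NaCl, and since both come from rat, I could easily blame dim slides on the anti-rat conjugate.

So I need two reservoirs of 10 mM potassium phosphate, pH 7.2. CCRC slides keep 500 mM NaCl (29.2 g/L). LM6 and JIM7 slides get 100 mM (5.84 g/L) at every wash. Their secondary vial must be made up at 100 mM too, because the bound primary soaks in it for the whole incubation. I will match the block and primary diluent as a precaution.

This advice comes from one laboratory's experience, so I will check it on adjacent sections at both concentrations, with identical reagents, timing and exposure. Each buffer gets known positive tissue and a no-primary control. If the positive tissue is dim in both, I will turn to the antibodies themselves.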